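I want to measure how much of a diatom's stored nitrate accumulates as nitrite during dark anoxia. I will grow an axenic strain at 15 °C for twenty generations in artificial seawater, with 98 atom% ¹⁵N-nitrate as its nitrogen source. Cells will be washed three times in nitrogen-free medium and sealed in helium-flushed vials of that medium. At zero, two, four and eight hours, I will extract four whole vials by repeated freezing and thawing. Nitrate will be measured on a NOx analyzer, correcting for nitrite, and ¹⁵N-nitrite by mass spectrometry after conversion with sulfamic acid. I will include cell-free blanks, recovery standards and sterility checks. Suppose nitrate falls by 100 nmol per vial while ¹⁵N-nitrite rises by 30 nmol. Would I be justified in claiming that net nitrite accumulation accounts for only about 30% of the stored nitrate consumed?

Your ratio compares labelled nitrite with total nitrate, so it holds only if the stored nitrate carries the label. An old, unlabelled store would yield nitrite that your isotope measurement missed, making the fraction look too small. Twenty generations, however, dilute the original nitrogen about a millionfold, and the store should be at essentially 98 atom%. Sulfamic acid pairs each nitrite nitrogen with one of its own, giving mass 29 nitrogen gas even at this enrichment. Allowing for the unlabelled remainder only moves 30 nmol to about 31.

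Could nitrate disappear without being consumed? Leakage would look like consumption if you measured only cell pellets, but you extract whole vials, so leaked nitrate and excreted nitrite are both counted. Three washes leave little external nitrate to be mistaken for the store. The analyzer's response to nitrite would mask part of the nitrate decline, but you already correct for that.

Losing nitrite during handling would lower your percentage. It is unstable in acid, but much less so in seawater medium, and your recovery standards would reveal a loss anywhere near the size needed to turn 100 nmol into 30. Repeated freezing and thawing is well suited to releasing small, soluble ions from diatoms. Bacteria could make or consume nitrite, but the axenic culture and sterility checks address them, while the blanks cover contamination from the medium and reagents.

Much more than 30% of the nitrate may have passed through nitrite on its way to ammonium or other products. That would undermine a claim about total nitrite production, but yours concerns net accumulation, which is exactly what you measure. You do not need to identify the other 70 nmol to make it.

So yes, on those results I would be confident in saying about 30%, and I would run the experiment as designed. State the interval to which the figure applies, since nitrite can rise and then fall, and give the uncertainty from your replicate vials.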